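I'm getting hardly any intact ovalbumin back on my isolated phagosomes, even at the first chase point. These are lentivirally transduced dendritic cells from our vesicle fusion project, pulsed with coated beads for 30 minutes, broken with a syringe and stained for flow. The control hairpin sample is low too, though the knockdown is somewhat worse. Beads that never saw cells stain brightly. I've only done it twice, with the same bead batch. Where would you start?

I'd start with a sample kept on ice, because the likeliest cause is degradation during your 30 minute pulse or processing. Stain it alongside naked beads and coated beads mixed into cold homogenate.

1. If only the warm samples are dim, shorten the pulse to 10 minutes and chase for 0, 30 and 60. Protection by leupeptin plus pepstatin would support proteolysis in the cells.

2. If the homogenate dims the beads, work cold with fresh protease inhibitors. Couple the ovalbumin covalently if it's only adsorbed.

3. If 0.5% NP-40 restores the warm samples' signal, intact phagosome membranes were excluding antibody, so include it before staining.

If it persists, compare untransduced cells, since transduction can alter proteolysis, and try freshly coated beads with a polyclonal antibody. Judge the knockdown once the control works. If it's still worse and your target is Sec22b, stain cells for the aminopeptidase IRAP and syntaxin 6, since the knockdown may deplete these storage endosomes, which normally slow phagosome maturation.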